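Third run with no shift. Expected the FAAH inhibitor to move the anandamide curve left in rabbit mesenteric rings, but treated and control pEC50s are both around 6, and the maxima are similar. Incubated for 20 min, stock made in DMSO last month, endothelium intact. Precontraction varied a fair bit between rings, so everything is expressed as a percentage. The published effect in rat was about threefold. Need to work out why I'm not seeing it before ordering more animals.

My best bet is that FAAH does little to limit anandamide in this rabbit preparation. The rat result needn't carry over, particularly if it came from smaller branches. First, though, I need to establish that I could have seen a threefold shift and that the enzyme was inhibited.

The existing data cost nothing to check. Threefold is about 0.5 log units, so I'll calculate the treated minus control pEC50 for each rabbit and its confidence interval. With three runs, that may well include 0.5, making the result inconclusive. I'll also plot pEC50 against absolute precontraction, because percentages don't remove the effect of stronger tone on sensitivity.

Incomplete inhibition comes next. A month in DMSO is usually fine if frozen and dry, but fresh stock is cheap, and 20 minutes may be marginal. If using URB597, I'd give 1 µM for 45 minutes and keep it in the bath. The quickest discriminator is a FAAH activity assay on spare artery, with rat liver as a positive control, comparing vehicle, old stock and fresh stock. Little inhibitable activity in the artery points to the tissue, while failure of only the old stock in liver points to the reagent.

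The other possibility is that cyclooxygenase or another route clears the anandamide instead. With the next available tissue, I'll run vehicle, fresh inhibitor, indomethacin (10 µM) and both together, titrating every ring to about 70% of its KCl response. A shift that appears only with indomethacin present would support that. Spare rings can take a solvent time control and methanandamide, which resists hydrolysis and shouldn't shift. I'll dilute anandamide fresh in glass, since it oxidizes and sticks to plastic.

I won't order a full cohort yet. Surplus rat mesentery from a colleague would test my protocol under the published conditions. If rat shifts and rabbit doesn't despite confirmed inhibition, I'll treat it as a species or vessel difference and stop troubleshooting.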